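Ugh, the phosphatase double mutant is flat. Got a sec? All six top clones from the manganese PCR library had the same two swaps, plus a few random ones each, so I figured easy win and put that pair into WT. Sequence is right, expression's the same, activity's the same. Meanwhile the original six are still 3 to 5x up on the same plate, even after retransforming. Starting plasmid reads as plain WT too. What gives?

My best bet is that the pair is a passenger and the extras in each clone do the work. A minor template variant or early PCR error can dominate a library before screening, and its descendants pick up different mutations, so they look like independent winners. Your WT read doesn't exclude that, since Sanger can miss variants below roughly 15 to 20%.

Sequence four to ten random, unselected clones from the same library. If most carry the pair, finding it in all six winners is no evidence that it helps. Meanwhile, put the extras individually into verified WT, starting with any that cluster or make similar chemical changes. If they fail alone, add them to your double mutant, since they may need the pair.

The six could also share something your rebuild lacks, such as a silent mutation or a promoter, ribosome binding site or copy number change. That would survive retransformation and could give you more enzyme, which fits if your expression check covered only the double mutant and WT.

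Send the six, the rebuild and the parent for whole-plasmid sequencing, and compare them as DNA. While you wait, run their soluble fractions on one gel or blot and normalize activity to the phosphatase band. A three to fivefold difference in amount should be easy to see.

If amounts or backbones differ, move the coding sequence from your best two clones into fresh vector, and put WT into their backbones. If activity follows the backbone, reclone the library into clean vector and rescreen. If it follows the insert, revert the pair in the clone with the fewest extras. Losing activity means the pair helps with a partner, and keeping it means you can drop the pair.

If the gain is real per enzyme but won't reduce to a few changes, just use the best clone as your next parent.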